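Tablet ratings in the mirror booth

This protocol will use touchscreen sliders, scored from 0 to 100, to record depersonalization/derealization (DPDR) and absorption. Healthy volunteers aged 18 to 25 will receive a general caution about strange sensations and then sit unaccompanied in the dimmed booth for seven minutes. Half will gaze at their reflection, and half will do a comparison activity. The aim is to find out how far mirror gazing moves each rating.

Most people would first load a calm landscape video onto the tablet. However, such viewing raises DPDR in average and high trait dissociators, and absorption at any trait level. Sliders do not remove that rise, which can mask the mirror's effect.

1. Obtain trait dissociation scores on a previous day, so that the booth experience cannot bias them.
2. Give the comparison group a factual magazine article, with the same booth, light and duration. Reading yields no detectable DPDR increase. Do not assume a blank screen will serve, since sitting idle in dim light might itself be the cause.
3. Record DPDR and absorption separately, before and after, in both groups. Reading still increases absorption in average and high dissociators.
4. Recruit enough people to inspect the comparison group's change at each trait level, because pooling can conceal a rise.
5. Pilot mirror, video and article with your sliders. If both controls raise DPDR, revisit the booth and the caution. If video raises it more, or the result is unclear, proceed with the article.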